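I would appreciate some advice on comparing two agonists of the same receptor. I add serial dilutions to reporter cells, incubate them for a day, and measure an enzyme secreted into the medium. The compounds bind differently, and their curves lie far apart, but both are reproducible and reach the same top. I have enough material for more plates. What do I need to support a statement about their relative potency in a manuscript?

An EC50 from an accumulating reporter belongs to the time at which it was read. A fast agonist may approach its final value early while a slow one continues moving toward lower concentrations. Their separation can therefore widen or shrink greatly, and repeating one endpoint will never show it.

Spend your material mainly on matched, complete curves at an early and a late time. Cover a possible 100-fold shift, and make sure the early curves have a defined bottom and top.

For each agonist, find S = EC50(early) / EC50(late). The ratio EC50_B / EC50_A changes by S_A / S_B. Using independent experiments, test the log of that factor against zero. If it differs, sample further times to look for a plateau.

Then compare how soon an upstream marker responds to equally effective doses, such as EC80s defined at a recorded time. This can establish a delay, though not its cause.

In the manuscript, give one ratio for the tested interval if the shifts match. Otherwise, list the ratios by time without singling one out as correct.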